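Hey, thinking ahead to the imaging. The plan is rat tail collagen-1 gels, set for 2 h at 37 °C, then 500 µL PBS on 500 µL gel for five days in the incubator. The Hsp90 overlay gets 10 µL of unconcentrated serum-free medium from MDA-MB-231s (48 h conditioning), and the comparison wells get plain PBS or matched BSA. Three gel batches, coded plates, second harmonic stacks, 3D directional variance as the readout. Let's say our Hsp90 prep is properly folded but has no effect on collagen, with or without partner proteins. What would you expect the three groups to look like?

The one thing that could separate your groups, given inactive Hsp90, is the conditioned medium, since only the Hsp90 wells receive it. MDA-MB-231 cells secrete proteases, crosslinking enzymes and matrix proteins, so it is worth asking whether those could reorganise the collagen themselves.

The dose is very small, though. Unconcentrated serum-free medium might contain roughly 10 to 50 µg/mL of protein, so 10 µL supplies about 0.1 to 0.5 µg, diluted a hundredfold across gel and overlay. That compares with around a milligram of collagen at a typical gel concentration, and any one enzyme is a small fraction of the added protein. Enzymes can turn over during five days, but much of the secreted collagenase is latent or inhibited, and slight cleavage or crosslinking would not give fibres a common direction. The network has already set, so changing its directional variance would take substantial fibre movement, normally driven by cell traction or applied strain. Provided the medium is cleared of cells, nothing here supplies that.

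I would expect all three groups to look essentially alike, with a mostly disordered fibre mesh and high, overlapping directional variance. Any differences should be comparable to the scatter between wells and gel batches. You may see some local alignment near walls or surfaces from casting, but it should appear equally in all groups at matched positions and depths. A medium-only well would help attribute a positive result, but I would not expect this supplement to create one.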